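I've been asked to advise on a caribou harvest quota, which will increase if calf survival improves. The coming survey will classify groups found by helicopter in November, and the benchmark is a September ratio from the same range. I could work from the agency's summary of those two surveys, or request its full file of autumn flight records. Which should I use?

Both figures describe only what is observable at one moment. Move the point of observation, and a different slice gets mistaken for an altered whole. A DNA replication origin can look stronger just because a deletion brings the measured site closer to its peak of activity. My observation point moves by two months, and if that brings more mothers into sight, I could authorise hunting on a false recovery.

I'll request the full file. Ratios can climb as autumn passes even with calves dying, possibly because their mothers join groups late, so November gives me no guaranteed safety margin. I'll estimate the daily slope, allowing for year and herd, and subtract slope × delay. I'll recommend an increase only if the gain outlasts both confidence limits and sampling error.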